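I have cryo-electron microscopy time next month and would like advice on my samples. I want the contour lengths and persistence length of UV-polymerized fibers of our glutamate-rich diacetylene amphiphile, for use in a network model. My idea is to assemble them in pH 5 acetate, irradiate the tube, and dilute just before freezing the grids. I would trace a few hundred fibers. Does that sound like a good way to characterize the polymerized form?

I would change the pH before worrying about tracing. At least one glutamate-bearing diacetylene amphiphile polymerizes clearly better at pH 7 than at pH 5 or 9, and your micrographs will not reveal how much of a fiber has reacted. Check yours at 5 mM at all three values, using an equal 15-minute UV dose and comparing the growth in absorbance area from 400 to 700 nm. Should any tube turn hazy, redo them all at the same greater dilution. Make your grids from fibers irradiated at pH 7, unless another pH clearly reacts and does at least as well.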